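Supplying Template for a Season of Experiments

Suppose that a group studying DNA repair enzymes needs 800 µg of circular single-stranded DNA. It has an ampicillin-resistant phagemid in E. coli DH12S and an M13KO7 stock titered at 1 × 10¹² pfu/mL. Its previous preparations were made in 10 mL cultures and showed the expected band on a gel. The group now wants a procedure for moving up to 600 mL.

Grow all 600 mL before adding any helper. It seems economical to infect the familiar 10 mL culture and expand it, but in this system the harvest reflects the number of cells initially infected. Their descendants cannot be relied on to keep producing, for reasons that remain unproven, and dilution may leave no detectable product. Likewise, infection at OD600 0.05–0.1 yields several times less than infection near 0.6, where the benefit levels off.

1. Prepare three 2 L baffled flasks, each with 200 mL of 2xYT and ampicillin. A single fuller flask would aerate poorly.
2. Inoculate, and grow at 37 °C and 225 rpm to OD600 0.6.
3. Infect at a multiplicity (MOI) of 3–5, using pfu = MOI × OD600 × 8 × 10⁸ × mL. An MOI of 4 takes about 0.38 mL of this stock per flask. Higher doses gain nothing.
4. Leave the flasks still for 30 minutes, shake for 90 minutes, and add kanamycin to 75 µg/mL. Continue shaking overnight, undiluted.
5. Before purifying, treat the particles from 1 mL with 100 µg of proteinase K in 50 µL of TE containing 0.1% SDS for an hour at 42 °C. A 0.7% agarose gel should show a strong phagemid band, perhaps beneath a faint helper band.
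6. Mix the cleared, filtered supernatant with 0.2 volumes of 30% PEG-8000 in 3 M NaCl. Pellet after at least an hour at 4 °C.
7. Lyse for 20 minutes at 70 °C in 2% SDS, add plasmid-kit neutralization buffer, and clarify.
8. Use one high-capacity anion-exchange midi column per flask, confirming its rating.

A good flask can exceed 300 µg, with A260/A280 near 1.8. Because findings elsewhere are mixed, first use step 5 to test infection density at fixed MOI, and the effect of dilution, with your own backbone.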